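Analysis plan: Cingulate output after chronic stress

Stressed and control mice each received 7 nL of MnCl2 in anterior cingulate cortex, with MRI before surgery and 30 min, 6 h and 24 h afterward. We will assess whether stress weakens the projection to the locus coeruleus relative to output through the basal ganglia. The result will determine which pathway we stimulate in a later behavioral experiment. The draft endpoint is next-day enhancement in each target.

A quick comparison at 24 h could mistake faster clearance for a weaker projection and send us after the wrong pathway. Despite its distance, the locus coeruleus can enhance by 6 h and then decline, because transport takes only about two hours and the cortical deposit is nearly exhausted within a day. The closer pallidum and nigra tend to keep accumulating signal, possibly by striatal relay.

We will therefore make 6 h the primary time for the locus coeruleus and 24 h the primary time for the pallidum and nigra reticulata. After registration and normalization, bilateral 0.3 mm regions will give mean intensity S. The outcome will be intensity enhancement, 100 × (S(t)/S(30 min) − 1). Each region's mixed model will include group, time and their interaction, with a random effect for animal.

Before interpreting differences, we will compare injection positions using the dark cores at 30 min, verify source fading and exclude ventricular spillover.

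Support for this timing is thin, and stress might alter transport. A denser pilot series will precede any conclusion that the projection is weaker.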